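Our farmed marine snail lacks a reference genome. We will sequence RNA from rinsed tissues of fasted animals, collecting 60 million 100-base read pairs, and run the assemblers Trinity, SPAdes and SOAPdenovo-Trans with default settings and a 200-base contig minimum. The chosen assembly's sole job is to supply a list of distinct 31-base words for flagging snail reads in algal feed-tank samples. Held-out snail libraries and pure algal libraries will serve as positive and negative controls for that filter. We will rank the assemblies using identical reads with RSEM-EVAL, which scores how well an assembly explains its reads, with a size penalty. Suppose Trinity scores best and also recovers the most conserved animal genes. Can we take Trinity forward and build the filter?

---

A tank read will be flagged when it shares 31-base words with the assembly, so what matters is whether the list covers most snail reads and few others. RSEM-EVAL and conserved gene recovery measure neither directly, which raises the question of whether they could favour the wrong assembler.

Some of what they reward, such as long contigs and complete genes, largely disappears when contigs are cut into words. However, a break without overlap loses only about 30 words, a false join adds at most 30, and redundant isoforms collapse into the same entries. The likelihood in RSEM-EVAL also depends heavily on how many reads the assembly can explain, which is close to the filter's purpose. A top score is therefore unlikely to conceal poor coverage.

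Another assembler might retain more words from rare transcripts, particularly near the 200-base cutoff. Those transcripts contribute few reads, though, so a sizeable difference in list length would mean a much smaller difference in reads flagged. Sequence variation is similarly tolerable. A 100-base read contains 70 words, and one mismatch spoils at most 31, leaving at least 39. The held-out snail libraries will measure the combined loss directly.

False flags would be more damaging, since algal RNA assembled alongside snail RNA would make the filter recognise the feed itself. Fasting and rinsing reduce that input at its source. Chance matches are negligible, because even a hundred million words occupy only about two parts in a hundred billion of the possible 31-base words. Conserved ribosomal stretches and simple repeats can be shared, but these, like residual feed sequences, would show up as hits in the pure algal libraries.

Trinity is very likely a sound choice. The ranking is reasonably aligned with the job, and the planned controls test the finished filter for both missed snail reads and wrongly flagged algal reads. Take it forward and build the filter as planned.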